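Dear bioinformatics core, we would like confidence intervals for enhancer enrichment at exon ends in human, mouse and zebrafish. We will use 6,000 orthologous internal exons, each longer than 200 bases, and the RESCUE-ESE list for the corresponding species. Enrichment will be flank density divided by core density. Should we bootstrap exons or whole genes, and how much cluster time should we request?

Resample whole genes, and time a short pilot, but first consider what stays fixed in every resample: each species has its own definition of the thing being counted. An error in a definition recurs in every draw, so a narrow interval can surround an artefact. In your design, the zebrafish list will probably understate or reverse boundary enrichment, suggesting that fish organise their exons differently. Dividing by the core won't help, since the disputed motifs can themselves vary in frequency between core and flank.

A species' own list can be the wrong one for it. The zebrafish-specific hexamers are roughly 40% C and under 20% A, while those shared with human are about half A. The list favours amino acids avoided near boundaries, yet the boundary trends themselves are much the same in fish and mammals.

Please put a validation job first. Compare each list's composition with coding sequence and verified enhancers. Trim exons to whole codons, halve them, and regress amino acid frequencies on distance over codons 2 to 34 at each end. Rank-correlate the slopes with representation in the list, looking for a negative value. Repeat this for the human list and the 34 hexamers shared by human and zebrafish. Bootstrap all three species with each common set that passes, and distrust any difference that depends on the set.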